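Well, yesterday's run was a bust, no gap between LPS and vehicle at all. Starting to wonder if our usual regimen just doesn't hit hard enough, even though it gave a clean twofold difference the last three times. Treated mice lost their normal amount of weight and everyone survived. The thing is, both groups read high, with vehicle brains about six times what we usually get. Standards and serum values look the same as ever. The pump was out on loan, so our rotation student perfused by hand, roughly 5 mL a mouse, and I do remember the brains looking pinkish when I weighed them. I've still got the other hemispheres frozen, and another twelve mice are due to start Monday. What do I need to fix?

Fix the perfusion and keep your LPS regimen. Pink brains and sixfold higher controls point to tracer left in the vessels, which would swamp your usual twofold difference. Normal weight loss says the LPS worked, and normal standards and serum clear the assay and tracer dosing.

For Monday's mice:

- Get the pump back and run 25 to 30 mL of cold PBS with 10 U/mL heparin at about 5 mL/min. A large syringe pushed steadily against a timer also works.
- Keep the needle in the left ventricle and snip the right atrium. Swelling lungs or fluid from the nose means you should reposition and slow down.
- Continue until the outflow is clear and the liver pale, and decide beforehand to exclude pink brains.

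Have the student practice on one or two tracer-injected spare mice first. White brains reading at your old baseline would confirm the cause. If they still read high, hold the cohort and check tracer-free brain in fresh extraction reagents.

The frozen hemispheres contain the same blood, so rerunning them won't rescue the comparison. You could compare their hemoglobin with well-perfused tissue to confirm the problem, or save them for tight junction westerns.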